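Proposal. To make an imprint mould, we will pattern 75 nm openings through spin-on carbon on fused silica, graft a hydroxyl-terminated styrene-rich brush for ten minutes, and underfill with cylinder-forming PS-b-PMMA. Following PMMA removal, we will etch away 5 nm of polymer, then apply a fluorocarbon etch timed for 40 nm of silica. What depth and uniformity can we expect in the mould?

Review. A timed etch gives its nominal depth only if it starts at the substrate, and this mask assembles against two materials that may respond differently to the same grafting step. Should the substrate keep an affinity for the cylinder's block, it can claim a flat layer of it. The other ends of those chains then crowd into the space under the cylinder.

With silica as that substrate, much or all of the etch could be spent on PS. I suspect that the pits will be shallow, uneven or missing, and that the silica etch rate will look falsely low.

My reason is that such a brush can leave TEOS oxide PMMA-wetting even as it makes carbon PS-wetting, producing a PS plug of tens of nanometres. Uneven grafting is only a guess at the cause, and fused silica needs its own test. Compare lamellar films at 1.25 periods on both materials, brushed and bare. If brushed silica forms holes, as bare silica should, while brushed carbon forms islands, expect plugs. Replace the 5 nm allowance with a thickness measured by cross-sectional TEM, and remove it with directional oxygen plasma, including overetch, before etching silica.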